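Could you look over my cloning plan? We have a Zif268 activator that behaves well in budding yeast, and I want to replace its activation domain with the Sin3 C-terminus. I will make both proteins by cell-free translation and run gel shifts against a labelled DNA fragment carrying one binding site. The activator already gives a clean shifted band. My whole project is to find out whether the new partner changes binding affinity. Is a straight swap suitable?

Yes, make the straight swap. This fusion is a concern inside living yeast, where it can cripple growth, probably by silencing essential genes near chance binding sites. That is when you would move to TetR. Your proteins are made and assayed without cells, so there is no growth to stall, and changing the binding domain would defeat your comparison. Keep Zif268, quantify both proteins, and titrate each against a fixed, low probe concentration. Include a translation reaction without template and an unlabelled competitor, then fit the bound fraction to compare apparent affinities.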